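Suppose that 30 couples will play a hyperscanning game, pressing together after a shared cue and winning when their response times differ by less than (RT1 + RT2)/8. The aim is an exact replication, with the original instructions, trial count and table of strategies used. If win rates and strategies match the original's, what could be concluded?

A score with two inputs invites crediting the wrong one. In yeast, volume gained before division reflects growth rate as well as time, so slow growers can appear to divide prematurely. In this game, similar reaction speeds can let racing partners win without coordinating. Labs report mixed results, so designers of new games should test for this, and can narrow fast margins smoothly while telling players only that speed makes the task harder.

The error, however, requires treating wins as a pure measure of anticipation. This study asks whether the same procedure gives the same outcome, and a changed margin would be a different procedure.

A match would show that the behavioural result replicates. Keep the conventional rule and instructions, and report the wins with the planned strategy table, including how often couples raced.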